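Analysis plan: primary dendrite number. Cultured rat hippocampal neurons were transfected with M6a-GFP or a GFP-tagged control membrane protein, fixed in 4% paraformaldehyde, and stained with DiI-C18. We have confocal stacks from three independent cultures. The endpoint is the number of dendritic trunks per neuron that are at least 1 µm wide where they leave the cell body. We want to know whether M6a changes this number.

We will count trunks in the DiI channel in both groups. A shared stain can mislead when the endpoint includes induced membrane tubules, only 100–200 nm wide, which DiI may fill poorly and fixation may remove. Such work calls for tracing the protein's tag and checking live cells. Our endpoint includes only thick trunks scored at their bases, so missing a fine tubule cannot change the count. A blinded scorer will apply the same width criterion to every neuron, and we will compare constructs with culture as the unit of replication.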